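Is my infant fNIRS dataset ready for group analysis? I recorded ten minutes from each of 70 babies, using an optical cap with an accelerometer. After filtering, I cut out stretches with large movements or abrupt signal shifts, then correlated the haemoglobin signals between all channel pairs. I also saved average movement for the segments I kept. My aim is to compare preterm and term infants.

Most people would correlate every connection with average movement and proceed if the results resembled chance. However, your average skips the stretches you cut. A baby who lost six minutes can look as calm as one who lost none, yet have noisier or biased connectivity.

Test the number of removed samples and the proportion kept as well. With your equal recording lengths, these are equivalent. For each measure, correlate it with every channel pair's connectivity across babies, within site. Shuffle it repeatedly to build a null, then calculate the area shared by the observed and null densities. Aim above 95% for every measure.

If any falls short, revisit artefact correction and exclude corrupt recordings and extreme outliers, such as retention more than three interquartile ranges below the lower quartile. Retest, then consider dropping the lowest-retention babies individually until everything passes. Needing many exclusions means the cleaning should change.

Decide before comparing groups, and report overlaps before and after. The cutoff is an fMRI convention, so examine your own distributions too.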